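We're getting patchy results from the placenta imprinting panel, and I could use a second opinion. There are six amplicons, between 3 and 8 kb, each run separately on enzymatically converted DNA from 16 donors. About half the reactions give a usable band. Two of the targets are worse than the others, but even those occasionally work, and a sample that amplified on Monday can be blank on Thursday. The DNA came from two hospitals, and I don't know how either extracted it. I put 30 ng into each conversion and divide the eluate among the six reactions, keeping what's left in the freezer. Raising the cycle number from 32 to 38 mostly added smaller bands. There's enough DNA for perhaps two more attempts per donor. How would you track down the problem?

You probably have too few intact templates. Each reaction gets at most 5 ng, and little of that may span 8 kb. Pause the donor reactions while you check these:

- Size the original DNA by TapeStation and compare success by hospital. Fragmented samples need re-extraction or shorter targets.
- Convert good control DNA and run five replicates each at 5 and 25 ng. Rescue at 25 ng points to input, while continued failure suggests PCR conditions. If the longest targets still fail, compare ordinary dNTPs with half the dCTP replaced by 5-methyl-dCTP, which may help long converted templates amplify, possibly by stabilizing the AT-rich product.
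- Compare fresh and refrozen control eluate, and store single-use aliquots in low-bind tubes.

Then pool both remaining attempts into one conversion, using 32 cycles and overlapping 2 to 3 kb amplicons for difficult targets. Multiplex preamplification avoids splitting the template. Check heterozygous SNPs for both alleles, because dropout can mimic an imprinting defect.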